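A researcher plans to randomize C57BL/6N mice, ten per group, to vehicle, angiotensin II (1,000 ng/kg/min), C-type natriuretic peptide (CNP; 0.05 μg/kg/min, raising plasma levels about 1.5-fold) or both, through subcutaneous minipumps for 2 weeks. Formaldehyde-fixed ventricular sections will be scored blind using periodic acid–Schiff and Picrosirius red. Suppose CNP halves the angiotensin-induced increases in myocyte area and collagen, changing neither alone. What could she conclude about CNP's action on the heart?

If her conclusion turned out to be wrong, the likeliest hidden step would be blood pressure. CNP is a vasodilator, and it could ease the load in angiotensin-treated mice while leaving the CNP-only hearts looking normal. Her histology would not reveal that.

Consider the size required, though. This angiotensin dose typically raises systolic pressure by roughly 30 to 50 mmHg, so halving remodelling through unloading alone would probably take a sustained fall of around 15 to 25 mmHg. CNP acts mainly locally, is cleared quickly and is only weakly natriuretic. A 1.5-fold rise in its low plasma concentration is unlikely to offset that much of a strong pressor stimulus. Pressure measurements would document this, but I would expect little difference between the two angiotensin groups.

She can conclude that low-dose CNP roughly halves angiotensin II-induced myocyte hypertrophy and fibrosis over two weeks, without detectably affecting either measure in unstressed hearts. An action on the heart largely independent of pressure is the likeliest reading, although systemic infusion does not prove it or identify the responding cell. Assigning the effect to myocytes or fibroblasts would require cell-specific receptor deletion, and because treatment began together with angiotensin, her result shows prevention and says nothing about reversal.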